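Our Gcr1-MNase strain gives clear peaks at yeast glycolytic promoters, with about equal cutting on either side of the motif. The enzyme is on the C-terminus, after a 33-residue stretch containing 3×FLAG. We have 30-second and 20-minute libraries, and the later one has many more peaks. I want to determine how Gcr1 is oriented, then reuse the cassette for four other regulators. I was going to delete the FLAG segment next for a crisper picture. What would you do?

Cut positions reflect the whole path from DNA to enzyme, including the protein's own domains and flexible tail. Deleting FLAG changes only part of that path. Your pattern could stay just as symmetric, while another regulator could stop cutting, probably because its terminus sits too far from DNA.

1. Retain the 33 residues for all five proteins.
2. Make an N-terminal Gcr1 fusion with that linker, and check its expression and function. For the others, start with the end held nearest DNA. Evidence for changing ends is sparse, so compare directly with your current strain.
3. Call sites at 30 seconds. Subtract depth-matched free nuclear MNase, align motifs with p < 0.001 by strand, and average ends over 100 bp. A favored flank indicates orientation, but equal flanks don't rule it out.
4. Validate the extra late peaks independently, for example by ChIP. Give random sites the same motif search and alignment, then compare DNA shape and distance to strong sites. Poor-motif peaks might be stray cuts near real sites, which free MNase wouldn't exclude.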